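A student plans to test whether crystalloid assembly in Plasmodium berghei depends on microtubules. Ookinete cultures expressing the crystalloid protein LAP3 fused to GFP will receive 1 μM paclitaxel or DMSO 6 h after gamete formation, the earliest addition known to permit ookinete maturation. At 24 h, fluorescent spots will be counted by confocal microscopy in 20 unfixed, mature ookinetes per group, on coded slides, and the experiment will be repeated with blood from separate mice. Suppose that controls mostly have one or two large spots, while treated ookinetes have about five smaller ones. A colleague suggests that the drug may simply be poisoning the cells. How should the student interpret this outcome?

Paclitaxel treatment was worked out largely in mammalian cells, where it relies on the drug getting in and binding β-tubulin, and where long exposure kills mainly through mitotic arrest followed by apoptosis. Plasmodium has taxane-sensitive microtubules, so the intended action is reasonable here. The usual route to death transfers poorly, because by 6 h the zygote has largely completed meiotic DNA replication and is not going through rounds of cell division.

Your colleague's worry is still fair, since the ookinete needs microtubules to build its shape. For poisoning to explain the result, though, most of the scored cells would have to be dying despite having elongated and matured, a demanding process that takes place almost entirely after the drug is added. Generally poisoned parasites should stall as round or retort forms, which the student is not scoring. Several smaller, discrete spots in a mature cell also fit subunits that formed but failed to merge better than they fit general deterioration. A subtler possibility is that treated cells are just running late, but crystalloid assembly would then be lagging behind the rest of maturation, which still points to a selective effect. Recording conversion rates in the same cultures would document their health.

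The student should read this as good evidence that normal microtubule function is needed to gather LAP3-containing subunits into one or two crystalloids, with general poisoning unlikely. Assembly is impaired rather than abolished. Microtubule-based vesicle transport is the likeliest explanation, although spot counts do not show that movement directly.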